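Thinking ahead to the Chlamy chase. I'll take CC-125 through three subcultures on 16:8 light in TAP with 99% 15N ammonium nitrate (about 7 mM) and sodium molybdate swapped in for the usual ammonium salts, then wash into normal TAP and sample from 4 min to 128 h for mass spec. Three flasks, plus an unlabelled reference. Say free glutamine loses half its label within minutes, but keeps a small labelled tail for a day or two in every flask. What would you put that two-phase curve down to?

Following the nitrogen from the flask, ammonium enters through glutamine synthetase, passes to glutamate and ends up mostly in protein, with some in RNA and chlorophyll. Free glutamine is a small pool carrying a large flux, so fresh 14N should displace its label within minutes. The amino nitrogen may lag behind the amide, but hardly by a day.

The nitrate could be left behind as a slow source if it is labelled too. However, CC-125 carries nit1 and nit2 mutations and cannot assimilate it, so it leaves with the wash. Leftover heavy ammonium does count, but a 1% labelled tail needs about 70 µM in fresh TAP. A pellet and one proper wash should leave roughly a tenth of that or less. Carryover would also give a fairly level enrichment while that ammonium lasted, rather than a fading tail.

Could the heavy medium have stressed the cells and distorted turnover? You are supplying about the usual ammonium concentration, the molybdate counterion is trivial, and 15N isotope effects are a few percent at most. After three subcultures, that is far too little to create phases lasting minutes and days.

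That leaves the nitrogen already built into the cells, a reservoir roughly hundreds of times larger than free glutamine. Protein and RNA breakdown return heavy amino acids and ammonium, which feed glutamine again. If that supplies a few percent of its nitrogen, you get a few percent of label, fading as growth and turnover dilute the reservoir.

I would put the fast phase down to new ammonium flushing the free pool, and the tail to recycling of old cellular nitrogen, mainly from protein. Measure the tail above the natural isotope envelope of your unlabelled reference, and expect it to decline broadly alongside protein labelling. Its slope reflects that reservoir's dilution and turnover, so it isn't a second glutamine half-life.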